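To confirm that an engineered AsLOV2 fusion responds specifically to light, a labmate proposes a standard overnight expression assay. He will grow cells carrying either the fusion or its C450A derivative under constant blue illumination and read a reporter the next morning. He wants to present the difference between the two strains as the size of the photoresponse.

Most people would reach for C450A first, since it removes the cysteine central to the normal photocycle and lets both strains share a lamp. But the mutation does not always hold a protein in its dark behavior. AraC containing AsLOV2 C450A is active in dark-grown *E. coli* and off after 16 hours of uninterrupted blue light at a modest 6 W/m². Should his fusion share that behavior, the two strains would converge, and a functioning switch would look dead.

Whether it does is something he can settle with four conditions:

1. Grow the C450A strain under the lamp, at the planned intensity and for the planned duration.
2. Grow a foil-wrapped duplicate next to it.
3. Grow a strain with the insert-free protein under the same lamp.
4. Grow a wrapped duplicate of that strain too.

If the first pair differs and the second does not, C450A is unsuitable as a light-insensitive control here. It earns that role only by staying unchanged.

My recommendation is to add these cultures and report the photoresponse as the original fusion in light versus the same fusion in real darkness.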